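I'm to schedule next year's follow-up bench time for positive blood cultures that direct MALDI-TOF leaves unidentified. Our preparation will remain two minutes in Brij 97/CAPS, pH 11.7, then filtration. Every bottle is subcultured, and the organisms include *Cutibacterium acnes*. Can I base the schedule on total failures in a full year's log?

Seasonal variation is the obvious worry, but a full year covers that.

There's also a destructive step ahead of the readout, and those can erase more than intended. This one can prevent identification of thick-walled *C. acnes*, and often *Neisseria meningitidis*, reportedly through lysis and loss at the filter. Labs' findings conflict, so anyone counting species should test each one rather than trust wall type.

But that misleads only when a failure is read as absence. I'm counting the failures themselves, under an unchanged procedure. A bottle whose bacteria dissolved needs follow-up like any other, and is already in the total. I'll take the logged failure fraction, multiply by expected positive bottles and handling time, and book those hours.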